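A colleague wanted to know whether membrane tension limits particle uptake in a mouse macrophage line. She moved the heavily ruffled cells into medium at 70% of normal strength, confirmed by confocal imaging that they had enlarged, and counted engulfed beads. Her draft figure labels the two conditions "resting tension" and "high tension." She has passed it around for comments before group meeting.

The "high tension" label needs a measurement. Ruffles can apparently unfold without a lasting tension rise, so neither enlargement nor altered uptake establishes one. Since area scales as volume^(2/3), even a 40% volume gain needs only about 25% more surface, which ruffles may easily supply. She should pull tethers from the same cells before and after dilution, alongside an isotonic sham, and write "hypotonic" unless force rises. This caution comes from neutrophil-like cells, and labs disagree, so her macrophages need their own test.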